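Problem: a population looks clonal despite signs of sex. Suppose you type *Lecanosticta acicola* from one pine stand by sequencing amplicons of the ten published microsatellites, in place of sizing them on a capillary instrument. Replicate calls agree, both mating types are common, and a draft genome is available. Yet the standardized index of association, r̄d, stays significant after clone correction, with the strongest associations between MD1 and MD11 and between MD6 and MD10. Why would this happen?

Locate all ten marker sequences in the genome with blastn and compare their boundaries. Markers with different names can cover the same DNA, however the products are read. In the assembly of isolate AI6289, MD11 lies inside MD1 and MD6 partly overlaps MD10. Those positions come from that assembly alone, so confirm them in yours.

Overlapping markers are tightly linked, while the test assumes unlinked loci. Including both is likely to raise r̄d, by an amount that isn't established. MD6 and MD10 may share only flanking sequence and contribute little, so overlap need not explain your whole signal.

As a first attempt at a fix, retain one marker from each pair plus the other six. Redefine genotypes, clone-correct again, and test with 999 permutations. Repeat with the opposite members. If significance disappears, remove two unrelated markers from the full panel to help judge whether a smaller panel simply lacks power. If it persists, try testing within any distinct lineages before calling the stand clonal.

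Where the panels disagree, report the pruned result and state whether lost power could account for it.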